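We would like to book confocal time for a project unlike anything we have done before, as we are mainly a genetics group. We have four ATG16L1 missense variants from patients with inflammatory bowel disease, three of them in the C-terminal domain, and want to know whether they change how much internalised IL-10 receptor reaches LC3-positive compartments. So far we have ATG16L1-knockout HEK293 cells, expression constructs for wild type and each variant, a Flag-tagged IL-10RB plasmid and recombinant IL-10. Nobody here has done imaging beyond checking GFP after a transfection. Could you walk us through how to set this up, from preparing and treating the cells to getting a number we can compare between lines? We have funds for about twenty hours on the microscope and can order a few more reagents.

I would pretreat with bafilomycin A1, label surface receptor on live cells, allow uptake, then count the fraction of receptor vesicles carrying LC3. IL-10 alone can leave every line near background, probably because the encounter is brief and needs slowing down.

Order bafilomycin, a construct lacking the C-terminal WD40 domain, an IL-10RA plasmid (HEK293 cells express little), mouse anti-Flag, rabbit anti-LC3B, fluorescent secondaries and saponin. Check that your Flag tag is extracellular.

- Make stable pools of wild type, WD40 deletion, variants and empty vector, matching ATG16L1 levels by western. Transient expression works for piloting but is noisier.
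- Seed on polylysine-coated #1.5 coverslips and transfect both receptor chains. Confirm IL-10 induces phospho-STAT3.
- Next day, give bafilomycin (try 100 nM, two hours) and keep it present. Bind anti-Flag (2 µg/ml, 30 minutes on ice), wash, and add warm IL-10 (50 ng/ml). Pilot 0, 15, 30 and 60 minutes.
- Fix in 4% paraformaldehyde for 15 minutes. Block surface Flag antibody with unlabelled anti-mouse Fab, then stain in 0.05% saponin with 1% BSA.
- Include bafilomycin-only, untransfected and chloroquine-treated (50 µM, four hours) controls, the last to verify LC3 staining.
- Collect sequential-channel z-stacks at 63x oil, with fixed, unsaturated settings.

Using Fiji or CellProfiler, score 20 to 30 cells per condition blind, subtracting chance overlap measured with one channel rotated within the cell. Record vesicles per cell too, since variants might alter uptake. Compare means from three independent experiments as (variant − deletion)/(wild type − deletion). Subtle defects may not show.

Budget five hours for piloting and five per experiment at your best time point. Rank variants only once wild type clearly exceeds the deletion, trying longer pretreatment or stable LC3B expression if needed.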